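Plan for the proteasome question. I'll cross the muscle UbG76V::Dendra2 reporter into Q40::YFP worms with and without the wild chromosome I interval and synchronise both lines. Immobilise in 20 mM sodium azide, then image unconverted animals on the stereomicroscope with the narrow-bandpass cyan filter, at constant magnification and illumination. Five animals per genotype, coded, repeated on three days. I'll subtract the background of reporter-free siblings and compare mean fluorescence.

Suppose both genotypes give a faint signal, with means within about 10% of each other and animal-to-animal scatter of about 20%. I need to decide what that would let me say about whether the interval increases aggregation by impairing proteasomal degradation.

Let's start with what this reporter relies on. The uncleavable ubiquitin sends Dendra2 to the proteasome, so its steady level reflects synthesis divided by removal. Efficient degradation gives a faint signal, and impairment makes it accumulate. We don't need photoconversion to see that, provided synthesis is similar, which is reasonable with the same transgene in stage-matched animals.

The method normally assumes that Dendra2 is the only green fluorophore present, and our muscles are also full of YFP. Could we be measuring that instead? A narrow cyan filter excites YFP poorly and rejects nearly all its emission, while catching the blue edge of Dendra2. We lose brightness, but the signal remains proportional to the amount of reporter. Subtracting reporter-free Q40::YFP siblings of each genotype then handles residual bleed-through and autofluorescence. If we were only measuring background, the corrected values would hover around zero, with scatter comparable to their mean or larger. A positive signal with 20% scatter argues against that.

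We might also worry about azide, because proteasomes need ATP. But a few minutes of immobilisation is too short for much new reporter to be made and mature, especially when translation is also starved of energy. Prompt imaging should preserve any existing difference.

Now we can size the sensitivity. Fifteen animals per genotype with 20% scatter give a standard error on the difference of roughly 7%, or an uncertainty of about 15% either way, somewhat more if days vary. Halving degradation should push the signal towards double, which we would readily see.

So we could say that the interval causes no substantial general impairment of proteasomal degradation in muscle at this stage, making that an unlikely explanation for the extra aggregation. We couldn't exclude a change of around 25% or less, or a defect specific to polyglutamine or upstream of this reporter's pathway. Partial proteasome RNAi would usefully demonstrate the assay's range.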